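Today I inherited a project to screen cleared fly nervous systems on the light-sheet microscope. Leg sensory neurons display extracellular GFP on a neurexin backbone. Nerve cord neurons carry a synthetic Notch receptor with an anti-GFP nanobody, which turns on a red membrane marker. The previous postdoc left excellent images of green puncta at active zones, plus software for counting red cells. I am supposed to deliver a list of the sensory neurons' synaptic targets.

What would make a cell red? It needs only to touch enough ligand, and swapping CD19 for GFP does not change that. Neurexin fusions can be enriched at active zones yet label non-partners, probably along shafts. Those lovely puncta therefore cannot validate my list.

I need cells that should stay dark. I will use the nerve cord's electron microscopy reconstruction to pick identifiable neurons that run against these axons without receiving synapses, and express the receptor in them and in known partners. Then I will count red non-partners with and without the ligand driver. Any excess disqualifies the ligand.

Alongside neurexin, I will try GFP after synaptobrevin's transmembrane segment and at syndecan's amino terminus, with neuroligin's intracellular domain on the receptor. Those anchors are the best starting bets, but findings across labs are mixed and my design needs its own check.

If known partners stay dark, I will stain for receptor, raise the dose and retest specificity. Only then will I screen, listing new targets as candidates with their frequency per hemisphere.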